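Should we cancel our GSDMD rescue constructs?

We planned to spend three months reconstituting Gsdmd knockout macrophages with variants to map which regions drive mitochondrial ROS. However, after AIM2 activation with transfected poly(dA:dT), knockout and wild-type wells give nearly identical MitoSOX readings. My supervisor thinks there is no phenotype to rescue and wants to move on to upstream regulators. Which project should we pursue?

Hold the decision until you have repeated the assay with and without 5 mM glycine and shown that it equalizes lysis. AIM2 activation ruptures wild-type macrophages, and their wells may be delivering the same fluorescence from far fewer cells. Glycine keeps cells from bursting while GSDMD still forms pores, so a hidden phenotype has a chance to appear.

Supply it from an hour before transfection until the plate is read, washes included. Before adding dye, measure released lactate dehydrogenase as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Wild type should drop to roughly the knockout level; otherwise, use less DNA or an earlier endpoint. This strategy is not well established across triggers, so that check matters. Count cells too, because knockouts can turn to apoptosis, which glycine won't prevent.

Express blank-corrected readings relative to unstimulated cells of matching genotype and glycine treatment, and test the ANOVA interaction over independent repeats. If protection uncovers higher wild-type ROS, make the constructs and assay them the same way, since functional rescue will also restore lysis. If the genotypes remain alike with lysis and counts matched, moving on is reasonable.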